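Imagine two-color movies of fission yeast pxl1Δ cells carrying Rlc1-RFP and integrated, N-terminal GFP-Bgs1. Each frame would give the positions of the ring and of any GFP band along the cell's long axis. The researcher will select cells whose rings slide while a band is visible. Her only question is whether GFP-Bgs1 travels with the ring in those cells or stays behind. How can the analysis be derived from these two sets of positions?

The question concerns where the fusion goes within a cell whose ring is already sliding. GFP-Bgs1 partly suppresses sliding and septation defects in pxl1Δ, which matters when estimating how frequent or severe they are, and such estimates call for untagged Bgs1. She is making no such estimate, and some rings still slide in tagged cells.

Each measured position is the true position plus the cell's drift in the image, any fixed offset between channels, and localization noise. Measuring from one cell tip removes the drift. Call the resulting ring position r(t) and the band position b(t). Subtracting the first frame in which both are visible removes the channel offset, giving Δr = r(t) − r(0) and Δb = b(t) − b(0).

A band that travels with the ring gives Δb ≈ Δr, whereas one that stays behind gives Δb ≈ 0. Plotting Δb against Δr up to septum appearance, when sliding ends, thus gives a slope near one or near zero, provided the movement clearly exceeds the noise.

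She should film the tagged strain as intended and read the answer from each cell's slope.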